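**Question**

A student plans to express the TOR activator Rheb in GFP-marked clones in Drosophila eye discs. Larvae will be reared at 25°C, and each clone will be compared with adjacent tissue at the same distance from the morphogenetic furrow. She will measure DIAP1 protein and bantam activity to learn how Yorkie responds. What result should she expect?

**Model answer**

Differences in developmental stage would normally be troubling in an eye disc, but matching positions relative to the furrow controls for them.

The harder issue is that the treatment acts widely on the machinery lying between a regulator and its measured products. When that machinery changes, the signal moves even if the regulator does not. Gut organoids from microbially colonized animals, for instance, can glow brighter with a dye used to test export, possibly because they activate more dye and not because they export less.

In this experiment, the production and turnover of DIAP1 and bantam are the vulnerable steps. In wing discs, high TOR activity lowers both without detectably reducing Yorkie activity, possibly through a response that promotes apoptosis. She should suspect the same in the eye, though it is not assured. A double decrease could then be mistaken for Yorkie inhibition.

Two concordant targets cannot replace a test of transcription. She should add several reporters, including ex-lacZ and a minimal Yorkie-responsive diap1 enhancer, and verify that Yorkie knockdown lowers them in the eye. Unchanged reporters would favour a route bypassing Yorkie. Falling reporters, ideally with reduced enhancer occupancy, would support inhibition. Localization is insufficient too: in the wing pouch, though not the eye, inhibiting TOR increases nuclear Yorkie while its output falls.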